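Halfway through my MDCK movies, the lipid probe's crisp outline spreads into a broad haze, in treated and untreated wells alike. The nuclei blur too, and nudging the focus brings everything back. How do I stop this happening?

This is focus drift, since the nuclei blur too and refocusing restores everything. The best fix is hardware autofocus (Perfect Focus, Definite Focus or equivalent), with an offset saved for each position. Then tackle the cause, likeliest first:

1. The temperature is still settling. Warm the enclosure and objective for at least two hours, and give the plate 30 minutes on the stage before setting focus. Keep the doors shut and prewarm anything you add.

2. The plate is moving. Seat it flat, clamp it, and leave slack in any tubing. If you dose midway, avoid touching the plate.

3. The immersion is failing, if you use it. Water evaporates at 37°C, so use a dispenser or a water-matched immersion fluid. Oil can thin out between wells, so slow the stage and visit fewer wells.

To tell them apart, look through an existing movie. Gradual blur suggests temperature, a sudden jump suggests movement, and dimming that refocusing can't fully rescue suggests immersion.

Without hardware autofocus, run software autofocus on the nuclei every few time points, or collect a stack extending about 5 µm either side in 1 µm steps and choose the plane afterward. Leave the blurred frames out of your measurements, because defocus looks just like the probe leaving the membrane.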